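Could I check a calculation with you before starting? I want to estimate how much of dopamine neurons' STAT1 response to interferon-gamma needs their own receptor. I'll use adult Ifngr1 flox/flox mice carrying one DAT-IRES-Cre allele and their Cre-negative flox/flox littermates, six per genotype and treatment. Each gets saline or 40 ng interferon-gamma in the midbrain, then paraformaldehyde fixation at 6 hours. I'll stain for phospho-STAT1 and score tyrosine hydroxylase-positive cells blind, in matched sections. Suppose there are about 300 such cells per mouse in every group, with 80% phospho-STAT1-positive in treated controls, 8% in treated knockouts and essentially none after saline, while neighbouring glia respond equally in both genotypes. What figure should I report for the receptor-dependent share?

DAT-IRES-Cre expresses Cre from the dopamine transporter locus, so the receptor is deleted in dopamine neurons from late embryonic development while glia keep theirs. Phospho-STAT1 is only a couple of steps downstream of that receptor, which makes it a fairly direct readout at 6 hours.

Only the knockouts carry Cre, so I'd ask whether the insertion or the long-standing deletion has changed the cells you're scoring. The allele can lower transporter levels somewhat, but to explain this result it would have to remove most of the responsive neurons, hide their tyrosine hydroxylase or disable their STAT1 signalling. You count about 300 cells in every group, which argues against loss or disappearing markers, and a modest transporter change offers no plausible route to a tenfold fall in responding cells. Equal glial responses also show that the cytokine arrived and the stain worked in both genotypes. I'm comfortable with the comparison.

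With saline at essentially zero, there's no baseline to subtract, so the share is (80 − 8)/80 = 0.90. That is about 240 positive cells per control mouse against 24 per knockout.

Report that about 90% of the response, measured as the proportion of phospho-STAT1-positive dopamine neurons, requires their own receptor, with a confidence interval calculated across mice. The remaining tenth could simply be cells that escaped recombination, so it needn't represent a receptor-independent route.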